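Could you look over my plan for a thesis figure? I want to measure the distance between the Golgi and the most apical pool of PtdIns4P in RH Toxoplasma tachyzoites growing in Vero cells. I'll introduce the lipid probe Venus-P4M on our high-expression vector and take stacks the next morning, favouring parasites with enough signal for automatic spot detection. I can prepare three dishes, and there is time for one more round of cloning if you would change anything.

First, stain one dish for the dense granule protein GRA3, 24 hours after transfection, and count apical clusters in that channel in about 50 bright, 50 dim and 50 untransfected parasite vacuoles. In cultured RH tachyzoites, strongly expressed P4M often piles this secretory cargo into a knot of small vesicles and labels it. Your software would readily measure the distance to that artificial object.

If every group stays at the background of a percent or two, continue, using TgSORTLR to identify the Golgi. If clusters track brightness, measure only dim cells with normal GRA3 staining, or spend your cloning round on GOLPH3, a gentler PtdIns4P binder.

*"Can I count on GOLPH3 working in our vector?"*

Not in every cell. It leaves cargo normally distributed in RH tachyzoites apart from rare, very bright ones, and I can't tell how many cells your vector will push that high. Repeat the GRA3 count with the new construct, omit any brightness range with excess clusters, and measure the rest.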